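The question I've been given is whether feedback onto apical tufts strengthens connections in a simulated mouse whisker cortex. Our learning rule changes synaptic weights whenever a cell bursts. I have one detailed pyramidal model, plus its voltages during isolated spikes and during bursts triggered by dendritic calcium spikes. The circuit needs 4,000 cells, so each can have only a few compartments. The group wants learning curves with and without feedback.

I should build the small cell with a long, thin, active coupler between soma and dendrites, and tune it before running any learning. An ordinary collapse shortens the apical path and can eliminate calcium spikes and bursts. Under our rule, that would flatten the learning curves and make feedback look useless. Raising calcium conductance might not help.

I'll leave the soma intact and attach three merged cylinders beyond the coupler, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. The coupler inherits dendritic membrane properties. Original dendritic area over reduced area gives the multiplier for dendritic capacitance, calcium shell depth, and all channel and transporter densities.

Then I'll vary coupler length at our axial resistivity, refreshing the multiplier, until the same inputs give isolated spikes or bursts in both models. Too much length also kills bursting, so I can't just keep extending it.

I know of support for this repair only in one Purkinje model, and the coupler is artificial. I'll therefore compare responses to tuft synapses against the detailed cell before trusting any weight changes.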